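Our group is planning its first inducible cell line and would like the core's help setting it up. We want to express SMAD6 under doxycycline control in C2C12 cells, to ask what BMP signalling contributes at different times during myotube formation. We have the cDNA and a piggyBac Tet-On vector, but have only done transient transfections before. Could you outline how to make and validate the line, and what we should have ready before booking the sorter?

We'd make a polyclonal pool, since C2C12 clones differentiate unevenly. Allow about six weeks.

1. Clone and sequence SMAD6, ideally with a linked fluorescent reporter, and check that the vector carries rtTA.
2. Cotransfect low-passage cells with transposon and transposase at about 3:1. Make a reporter-only line alongside.
3. Select after 48 hours at your kill-curve dose, typically 1 to 2 µg/ml for puromycin. Stay below 70% confluence to preserve fusion.
4. Titrate doxycycline from 10 to 1,000 ng/ml, and time how quickly BMP4-induced phospho-Smad1/5 falls and recovers after washout. High SMAD6 levels may also inhibit TGF-beta/activin signalling, which itself affects fusion, so use the lowest effective dose and check that ligand-induced phospho-Smad2/3 is preserved.
5. Confirm normal fusion without doxycycline and induction in myotubes, where silencing can occur.

Before booking, have a negative mycoplasma test, biosafety approval and your fluorophore details. Bring filtered parental, uninduced and overnight-induced cells. If induction is already uniform, you can skip sorting.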